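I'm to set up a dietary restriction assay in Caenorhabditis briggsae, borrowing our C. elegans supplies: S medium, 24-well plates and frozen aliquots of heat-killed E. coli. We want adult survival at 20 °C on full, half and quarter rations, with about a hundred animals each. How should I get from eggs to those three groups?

I'd be thinning a treated food without knowing how much slack it has. When a procedure quietly erodes nutrition, the damage gets credited to whatever is under study. Auxin plates carry that risk: high doses from ethanol stocks give poorer bacterial lawns, for unknown reasons, so hungry worms can pass for worms missing the protein that auxin was meant to remove.

My quiet step is heating, which probably destroys something larvae need. The low rations could yield just a few unusual adults, whose lifespans I'd wrongly take as typical.

In C. elegans, merely halving heat-killed food can cause dauer arrest, while live food stretches about thirtyfold. That evidence is slim, and for C. briggsae it's only a suspicion. Rearing larvae on this batch at 200, 100, 75, 50 and 25 percent, and counting adults daily for a week, should settle it.

Since our question concerns adults, I'll raise everyone on a ration at which nearly all mature, then wash and divide them as young adults.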